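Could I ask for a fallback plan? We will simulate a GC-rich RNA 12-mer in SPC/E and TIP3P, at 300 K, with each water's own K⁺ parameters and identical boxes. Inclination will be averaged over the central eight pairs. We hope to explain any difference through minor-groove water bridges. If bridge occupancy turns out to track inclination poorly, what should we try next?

Fraying is the obvious worry, but your average already omits two pairs at each end. I would look instead at how much changes when you select the other solvent. When one choice brings a second along with it, the result contains both effects, and no analysis of the advertised component can separate them.

Here the second change is potassium. In a common parameter family, the version made for SPC/E gathers more at phosphates and in the major groove, plausibly compacting the helix by screening repulsion. A more elaborate hydration analysis could therefore credit water with an inclination increase that it mostly didn't cause.

The greater inclination in SPC/E comes mainly from its accompanying ion parameters, although the evidence is narrow enough that you should confirm this for your duplex. Next, run SPC/E with the TIP3P ions and TIP3P with the SPC/E ions, purely as diagnostic controls. Keep the boxes and ion numbers unchanged. In all four combinations, count K⁺ within the first minimum of the distribution of distances to the nearest RNA atom, near 3.5 Å. Equal concentrations do not guarantee equal counts. If ions dominate, both binding and inclination should follow the ion set.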